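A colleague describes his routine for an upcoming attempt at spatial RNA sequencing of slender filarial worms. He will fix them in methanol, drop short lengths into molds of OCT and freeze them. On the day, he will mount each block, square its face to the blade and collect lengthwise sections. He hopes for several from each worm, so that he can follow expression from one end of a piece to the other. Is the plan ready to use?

The plan needs one more step, which is to re-embed each frozen piece onto flattened OCT on the chuck. In thin, methanol-fixed filarial worms, this makes multiple intact longitudinal sections easier to get. The support for that is hands-on experience, since it does not come from counted yields.

His routine can produce usable data, but complete sections can be hard to obtain. Squaring the block face assumes that the worm inside lies parallel to it, and even a slight tilt takes a long, narrow piece out of the cutting plane. That is probably why re-embedding helps, although better support from fresh OCT and refreezing could also explain it.

The revised procedure is as follows.

1. Wash the worms three times in PBS and fix them in 100% methanol at -20 °C for 5 minutes.
2. Stain them briefly with hematoxylin so that they show in the block.
3. Cut pieces about 5 mm long, cover them with OCT in molds, freeze immediately and store at -80 °C.
4. Before sectioning, re-embed each piece onto a flattened bed of OCT on the chuck. An untested but sensible way to make the transfer is to shave the bed level with the blade, leave the head angle and chuck rotation alone, trim the old OCT from the piece, lay it down and cover it.
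5. Cut at 8 µm. A piece about 150 µm across gives fewer than 20 sections.
6. Arrange the sections on the slide so that their OCT does not overlap.

He may object that thawing can degrade RNA. In these fixed worms, however, the RNA integrity number stays about the same after re-embedding. Spatial expression profiles are similar too, though that comparison covers very few animals.

He should keep his fixation and freezing, and re-embed every piece before he takes its first section.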